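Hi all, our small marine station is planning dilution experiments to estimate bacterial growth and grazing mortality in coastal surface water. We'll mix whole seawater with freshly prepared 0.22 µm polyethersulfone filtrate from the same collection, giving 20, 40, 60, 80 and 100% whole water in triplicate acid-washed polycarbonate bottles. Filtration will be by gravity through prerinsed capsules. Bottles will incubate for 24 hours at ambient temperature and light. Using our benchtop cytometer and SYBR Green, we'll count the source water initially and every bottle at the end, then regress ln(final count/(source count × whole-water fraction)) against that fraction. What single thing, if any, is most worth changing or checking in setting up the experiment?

The regression needs dilution to reduce grazer encounters proportionally, leave bacterial growth unchanged and produce a known starting abundance. Gravity filtration through prerinsed capsules limits cell rupture and leached carbon, so I have little reason to change the handling. Viruses largely pass the filter, leaving viral mortality in the intercept, but that is compatible with estimating grazing as long as growth is understood as net of lysis. Five dilution levels in triplicate should reveal serious curvature from saturated feeding.

That leaves the starting abundance. Multiplying the source count by the whole-water fraction assumes that the diluent contains none of the cells being counted. This is reasonable for phytoplankton, for which dilution experiments were designed. Marine bacteria are much smaller, however, and some pass through 0.22 µm membranes. SYBR Green can count them or their descendants at the end, although the denominator never included them.

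I can estimate how much that matters. If the filtrate held 5% of the source concentration, the 20% treatment would start at 0.20 plus 0.80 times 0.05, or 0.24 of the source. Assuming similar growth of those cells, its apparent rate would be inflated by ln(1.2), about 0.18 per day, while the undiluted treatment would be unaffected. At 1% passage, the error would be about 0.04 per day. I don't know the passage for these capsules and this water, but the higher figure is sizeable beside grazing rates of a few tenths per day. The bias also increases with dilution, so it mimics release from grazing, and replicates would all share it.

The one change I would make is to count every bottle immediately after mixing, using the same staining and gates as at the end, and regress ln(final count/measured initial count) against the whole-water fraction. Fifteen extra samples would address a real risk of overestimating both growth and grazing.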